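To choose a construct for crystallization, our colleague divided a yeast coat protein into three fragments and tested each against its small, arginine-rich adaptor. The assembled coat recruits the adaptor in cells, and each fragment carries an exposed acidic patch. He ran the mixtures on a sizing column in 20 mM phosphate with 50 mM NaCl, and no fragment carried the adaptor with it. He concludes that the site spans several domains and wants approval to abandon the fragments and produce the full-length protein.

These runs cannot yet guide the choice of construct, because a fragment containing the entire site could have given the same result. Salt weakens a contact between charged patches, and dilution on the column finishes the separation. Such a complex may need about 5 mM NaCl and be largely lost at 10 mM, even when the proteins cooperate in cells.

His buffer compounds the problem. Ionic strength is half the sum of each ion's concentration times its squared charge, so the phosphate adds over 40 mM to the 50 mM from NaCl. The same concentration of HEPES would add roughly 7 mM.

Before any cloning, he should dialyze all four proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column in it. Undialyzed stocks must stay out, as even small additions raise the salt appreciably. He should give each fragment a twofold molar excess of adaptor, wait five minutes on ice, and inject only if nothing precipitates. A fragment that aggregates needs a different assay and cannot be scored as negative.

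Each protein also needs a run by itself. A fragment counts as a candidate when SDS-PAGE shows the adaptor shifting into its fractions. Disappearance of free adaptor counts for nothing, since it may simply adsorb. He should accept that loss, wash it off with high salt, and fully re-equilibrate before the next sample.

Candidates should then be compared at 5, 10, 20, 50 and 150 mM NaCl, as the suggested threshold is only thinly supported.

Any acidic fragment might attract the adaptor nonspecifically in this buffer, so the decision also needs evidence obtained without resin. Native mass spectrometry near 5 mM ammonium acetate can show whether the stoichiometry is defined. Thermophoresis in running buffer plus 0.05% Tween 20 can test charge-neutralizing mutations. A fragment that passes is worth pursuing, although its role in cells remains to be tested.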